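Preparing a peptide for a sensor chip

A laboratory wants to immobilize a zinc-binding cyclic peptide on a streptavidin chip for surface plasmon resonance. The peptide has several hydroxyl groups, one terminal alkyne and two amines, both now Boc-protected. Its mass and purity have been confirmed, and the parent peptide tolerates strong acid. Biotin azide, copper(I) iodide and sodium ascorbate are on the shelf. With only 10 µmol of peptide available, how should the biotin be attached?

Include a copper ligand in the very first reaction. A peptide known to bind zinc, or any transition metal, may also bind the copper needed for azide-alkyne coupling. Boc groups mask the amines but leave a cluster of hydroxyls and amides that may still hold the metal. At 10 mol% copper there are ten peptide molecules per metal ion, so copper and ascorbate alone can give no product. A ligand such as 2,2′-bipyridine probably helps by keeping copper available.

1. Dissolve the 10 µmol of peptide and 20 µmol of biotin azide in 1.25 mL of DMF under argon, giving about 8 mM peptide.
2. Premix 2 µmol each of copper(I) iodide and bipyridine. Add this mixture and 4 µmol of sodium ascorbate. These loadings are starting guesses.
3. Examine a sample by LC-MS after two hours at room temperature. Warm to 60°C if conversion is slow.
4. Confirm loss of alkyne and look for singly and doubly charged product ions. The product's neutral mass is the sum of the two reactant masses.
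5. Purify on C18 with 10–90% acetonitrile in water containing 0.1% TFA.
6. Remove Boc with concentrated hydrochloric acid and isopropanol (1:3) for two hours at room temperature, then repurify.

If coupling stalls, react the azide with a simple alkyne in the presence and absence of peptide. Inhibition by the peptide suggests trapped catalyst, so try more copper-bipyridine, THPTA or TBTA on a small scale. Failure in both vials implicates the reagents or oxygen.

The evidence for this advice is thin, and laboratories report mixed results. Trapping is an inference, since bipyridine may also stabilize copper(I) or speed catalysis. To check the benefit for your substrate, reserve a little starting solution and run it without ligand.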